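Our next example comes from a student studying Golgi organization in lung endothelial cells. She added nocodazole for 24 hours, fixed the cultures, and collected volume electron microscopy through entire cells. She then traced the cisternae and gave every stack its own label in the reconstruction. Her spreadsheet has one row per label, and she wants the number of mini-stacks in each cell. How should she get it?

She should count the rows belonging to each cell.

Some of you will hesitate, because this treatment can cause trouble under a conventional fluorescence microscope. There, two attached mini-stacks blur into a single dot. If around half the dots are pairs, counting dots misses about a third of the stacks, and we would estimate how many each dot holds from its length, at roughly 0.6 μm apiece. The evidence for such pairing is uneven between laboratories, so you would verify it in your own cells.

But think about what she labeled. She could see the cisternae, and she traced each stack individually. Two stacks lying end to end already occupy two rows. Multiplying her count by one and a half would invent stacks, and applying a length rule could turn one long stack, plainly visible as one, into two.

So she does the ordinary quality control, looking back through the sections for missed or duplicated labels. Then she tallies each cell and reports the counts with their spread.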